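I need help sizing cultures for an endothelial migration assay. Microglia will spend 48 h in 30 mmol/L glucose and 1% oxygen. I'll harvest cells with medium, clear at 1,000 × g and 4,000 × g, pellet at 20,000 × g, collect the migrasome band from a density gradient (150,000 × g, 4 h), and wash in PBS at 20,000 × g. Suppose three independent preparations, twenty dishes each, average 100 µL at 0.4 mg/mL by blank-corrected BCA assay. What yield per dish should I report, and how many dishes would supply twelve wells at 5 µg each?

Migrasomes begin on retraction fibres attached to the dish, so harvesting the cell layer with its medium collects both attached and released material. Some will remain on the plastic, some will sediment with cells and debris during clearing, and some will rupture or be lost during band collection and washing. All these losses precede the BCA assay, so they are already included in the measured yield and need no further correction if the procedure stays the same.

Other material could travel with the migrasomes and contribute protein. Cells and large fragments are mostly removed at 1,000 and 4,000 × g. Most small extracellular vesicles and soluble proteins stay in the supernatant at 20,000 × g, the gradient removes material of different density, and the wash depletes small vesicles again. Some similar membrane fragments may persist, but they are unlikely to dominate. They would matter when attributing an effect specifically to migrasomes, but they do not alter the dish count, because the dose is defined as protein from the same fraction that was assayed.

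Gradient medium could also follow the band into the assay and affect its colour. After dilution, pelleting and resuspension in PBS, however, little should remain, and 0.4 mg/mL is comfortably within the BCA working range. A substantial error from this source is unlikely.

Each preparation contains 0.1 mL × 400 µg/mL, or 40 µg, so the yield to report is 2 µg of recovered migrasome-fraction protein per dish under the stated glucose and oxygen conditions. Twelve wells at 5 µg require 60 µg, equivalent to 150 µL in total or 12.5 µL per well. Thirty dishes will supply that on average, and about 35 would leave room for the protein assay and pipetting losses.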